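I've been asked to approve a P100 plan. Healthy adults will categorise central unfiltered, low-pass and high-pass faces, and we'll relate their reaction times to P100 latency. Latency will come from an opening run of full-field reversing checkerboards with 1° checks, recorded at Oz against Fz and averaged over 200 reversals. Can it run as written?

Averaging at a preset site makes me ask whether unlike responses are being merged, since opposite signs would cancel. Small, central high-pass faces can give a negative peak at Oz, O1 and O2, hidden once conditions are collapsed. Reports vary, so for face-evoked peaks I'd check each condition's polarity, use PO7 and PO8, and let the window pass 140 ms if necessary, expecting no particular order of amplitude or latency.

But our faces supply only reaction times. Every epoch in this average comes from the same standard checkerboard reversal, for which a positive peak at Oz is the textbook measurement. I'll approve the plan and read latency at Oz as usual.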